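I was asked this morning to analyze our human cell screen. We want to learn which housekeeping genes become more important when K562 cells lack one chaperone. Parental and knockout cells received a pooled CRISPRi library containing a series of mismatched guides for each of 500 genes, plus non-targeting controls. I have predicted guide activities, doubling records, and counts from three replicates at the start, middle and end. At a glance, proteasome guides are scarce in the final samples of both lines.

My first instinct is to rank by area between dose-response curves, but the proteasome makes me hesitate. If modest knockdown already stops the parental cells, the knockout can only look worse with the mildest guides. Averaging over the whole range would bury that. I need a separate score for that end, and it must be able to call hits by itself.

First, I'll match samples by doublings, calculate log2 fold changes relative to non-targeting guides, and rescale predicted activity s to run from 0 to 1.

Second, I'll fit f(s) = B/(1 + exp(−H(s − M))) per gene and line, where B is the plateau, H the steepness and M the midpoint. M may go negative and f(0) stays free, because the mildest guides may still repress. Flat, deeply depleted genes stay in.

Third, I'll define D(s) = f_knockout(s) − f_parental(s). Its mean is my area score, and D(0) is my weak-end score. Every gene gets both, and negative means the knockout suffers more. Without guides near zero, I'll use the lowest activity covered in both lines.

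Fourth, I'll run a paired bootstrap, including replicate variation, for 95% intervals. Either interval excluding zero makes a candidate. Any false discovery adjustment must cover both sets of tests.

Fifth, I'll plot each measure in knockout against parental cells. If the whole cloud leaves the diagonal, I'll judge genes against that trend, bearing in mind that this could remove a real effect shared by sensitive genes.

Sixth, I'll report the union, noting direction and which score found each gene. No area filter goes on the weak-end hits.

Finally, those hits need several concordant mild guides with counts above detection. If even these saturate in both lines, I'll try the middle timepoint or leave the gene unresolved. Evidence on how much the second score gains is thin, so I'll retest key genes with weak, strong and control guides. I expect the weak guide to distinguish the lines and the strong guide to harm both.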